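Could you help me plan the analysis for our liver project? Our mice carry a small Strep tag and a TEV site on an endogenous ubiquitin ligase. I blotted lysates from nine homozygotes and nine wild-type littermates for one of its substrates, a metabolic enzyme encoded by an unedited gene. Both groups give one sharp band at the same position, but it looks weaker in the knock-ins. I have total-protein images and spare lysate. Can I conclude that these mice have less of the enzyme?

You can, if standard quantification supports it. The time to distrust such a comparison is when the protein being blotted carries a tag in one genotype. Even a small tag can smear that protein's band and lower its signal, so you would run both genotypes with and without protease and rely on the cleaved samples.

Your tag is on the ligase, however, and you are measuring the product of an unedited gene. TEV would have no tag to remove from that enzyme, so go ahead with the usual analysis.

1. Confirm that the antibody has been validated for the enzyme, ideally against knockout or knockdown material.
2. Blot a dilution series of spare lysate to check that your load and exposure lie in the linear range. Repeat any saturated blots with less protein or a shorter exposure.
3. Check that each membrane holds both genotypes. If you need to rerun samples over several gels, include a pooled reference on each.
4. Measure every band with the same background subtraction, and divide by the total-protein signal in its lane.
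5. Average technical repeats so that each mouse contributes one value.
6. Divide the knock-in mean by the wild-type mean, and calculate a 95% confidence interval across mice.
7. Review whether the groups were matched for age, sex, feeding state and collection time, since all can affect liver enzymes.

If the interval lies below one, report reduced enzyme abundance and give the ratio. If it includes one, say that a reduction has not been established, and show the range of differences still compatible with your data.

The blot will not tell you why the amount changed. Altered ligase activity is one possibility, and lower transcription of the enzyme's gene is another. Measuring its mRNA and its protein turnover would help distinguish them.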